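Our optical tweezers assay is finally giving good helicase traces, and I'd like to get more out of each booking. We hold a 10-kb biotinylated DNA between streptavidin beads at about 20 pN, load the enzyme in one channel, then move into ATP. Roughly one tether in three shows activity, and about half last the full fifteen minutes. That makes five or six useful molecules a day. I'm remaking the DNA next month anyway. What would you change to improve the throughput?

I'd work on loading first, since going from one active tether in three to two in three would double your yield, and inactive tethers can be abandoned early. Your numbers suggest about 30 to 35 attempts a day, so also set a cutoff. Check when activity began in your existing traces, and drop any tether still silent after the time by which 90% had started.

In the new DNA, build in a defined fork or gap with a 40 to 60 nucleotide poly(dT) loading region of the right polarity, or lengthen the one you have. Several sites raise the odds further if you can resolve individual enzymes by imaging, but keep one if you read unwinding from extension alone. Meanwhile, try doubling the loading time or enzyme concentration, with ATPγS or AMP-PNP if your helicase loads better with nucleotide. Passivate the channel with BSA and Pluronic so that the enzyme reaches the DNA, and watch that single-enzyme traces remain the norm.

For lifetime, put several biotins at each end, ideally using ligated handles a few hundred base pairs long made with biotin-dUTP. Single biotin linkages can fail over minutes at 20 pN, and an arriving helicase can displace them. Ligate thoroughly and avoid UV during purification, because unwinding into a nick can end the tether. An oxygen scavenger such as PCA/PCD, provided it is nuclease-free, and the lowest workable trap power will reduce photodamage. Load at low force where possible, and record at 10 to 15 pN if the signal and activity allow.

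Before ordering, hold ten tethers in ATP buffer without enzyme. Similar breakage points to attachments or photodamage, while much better survival implicates nicks, the helicase or contaminating nuclease. Remember that a trace ending early may still give a good rate.

If you eventually need hundreds of molecules and no fluorescence, magnetic tweezers will record dozens in parallel, though I'd make these cheaper changes first.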